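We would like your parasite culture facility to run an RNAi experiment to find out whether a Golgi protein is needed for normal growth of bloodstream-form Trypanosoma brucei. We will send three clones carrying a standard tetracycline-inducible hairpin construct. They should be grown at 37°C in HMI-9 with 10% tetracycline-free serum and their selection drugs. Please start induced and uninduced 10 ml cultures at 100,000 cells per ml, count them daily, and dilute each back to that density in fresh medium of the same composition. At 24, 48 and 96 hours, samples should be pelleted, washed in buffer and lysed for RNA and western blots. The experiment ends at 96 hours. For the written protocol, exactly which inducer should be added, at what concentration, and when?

Tetracycline and doxycycline both release the Tet repressor in this system, so the choice turns on whether induction will last for 96 hours and whether the inducer itself could alter growth.

Tetracycline does decay in medium at 37°C, and daily dilution would remove it quickly if the fresh medium lacked it. However, you specify medium of the same composition, so induced cultures will receive new drug each day. A culture that stops growing would get little fresh medium, but the usual dose is well above that needed for induction, and the growth defect would already be apparent. That gives little reason to prefer the more stable doxycycline.

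Could induced cultures slow down for reasons other than knockdown? Tetracycline at 1 µg/ml is well tolerated by bloodstream forms, and an aqueous stock avoids any solvent difference. Selection drugs are the same in both arms, while daily dilution limits crowding in the faster culture. Tetracycline-free serum protects the controls from unintended induction, and the harvest wash is too brief to restore RNA or protein appreciably.

The standard approach is therefore right, and the protocol can read as follows.

"Add tetracycline hydrochloride to the induced cultures at a final concentration of 1 µg/ml at time zero, immediately after seeding at 100,000 cells per ml. Use 10 µl of a 1 mg/ml filter-sterilized aqueous stock per 10 ml, from aliquots stored in the dark at −20°C. At 24, 48 and 72 hours, count the cells, collect any scheduled samples, and dilute with medium freshly supplemented with 1 µg/ml tetracycline. Uninduced cultures receive the same volume of sterile water. Make the final count and harvest at 96 hours."

I am confident this will maintain induction throughout. I expect the transcript to fall within 24 hours in responsive clones, with protein loss depending on its turnover.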